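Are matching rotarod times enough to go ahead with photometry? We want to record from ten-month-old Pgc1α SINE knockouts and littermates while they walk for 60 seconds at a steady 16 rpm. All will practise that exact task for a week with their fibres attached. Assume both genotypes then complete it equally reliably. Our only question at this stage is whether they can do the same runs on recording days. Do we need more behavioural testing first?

You can go ahead on that result. You need to know whether trained, tethered mice can walk for a minute at 16 rpm, and your practice runs measure precisely that.

There is a situation in which matching times mislead with this line. Knockouts with rotarod experience do as well as equally practised controls even at demanding fixed speeds, but are impaired when they first meet a rod that keeps reversing. Someone who wanted to call their coordination normal would therefore need to disclose the training and add two reversal trials, each up to 5 minutes at 10 rpm, with direction changes about 15 seconds apart.

Your decision involves no such claim. The recordings will use the very task the mice have rehearsed, so it makes no difference whether they succeed through learned skill or for some other reason. Early falls on a different task would not change their suitability for this one.

Keep the speed, duration and tether the same, describe the training in your methods as usual, and book the recording sessions.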